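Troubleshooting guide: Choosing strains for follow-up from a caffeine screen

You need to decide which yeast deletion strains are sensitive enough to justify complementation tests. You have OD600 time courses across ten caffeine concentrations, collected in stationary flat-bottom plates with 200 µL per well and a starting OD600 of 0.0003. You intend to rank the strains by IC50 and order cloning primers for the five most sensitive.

In a stationary well, OD reflects only the settled cells beneath the beam. Your thin inoculum is likely to form separate microcolonies, whose positions can shift readings and reorder IC50s despite accurate dispensing.

Before ordering primers, inspect the well bottoms, including treated wells that grew. If they are speckled, rerun with log-phase cells near a final cuvette OD600 of 0.01 in 200 µL. That density is only a starting point, so test several in quadruplicate. Rank strains using the lowest density that gives an unbroken lawn and matching replicate curves.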